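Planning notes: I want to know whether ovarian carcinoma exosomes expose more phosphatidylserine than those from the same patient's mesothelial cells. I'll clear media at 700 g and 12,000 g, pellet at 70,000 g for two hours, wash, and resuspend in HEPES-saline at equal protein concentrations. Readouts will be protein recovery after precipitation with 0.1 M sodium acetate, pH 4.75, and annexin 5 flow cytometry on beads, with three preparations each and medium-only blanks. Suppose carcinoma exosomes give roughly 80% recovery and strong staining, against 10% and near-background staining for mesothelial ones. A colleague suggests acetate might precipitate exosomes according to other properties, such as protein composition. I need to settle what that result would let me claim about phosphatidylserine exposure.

I'll start with the colleague's point, which is chemically reasonable. At pH 4.75 many proteins are near their isoelectric points, so different surface proteins could change aggregation. If recovery were my only readout, I couldn't assign 80% versus 10% to phosphatidylserine. But annexin 5 binding, measured in calcium at neutral pH on the ultracentrifuged preparations, doesn't depend on acetate. Even if proteins explained all the precipitation, they wouldn't explain away the staining.

Could the mesothelial beads simply carry fewer vesicles? Equal protein doesn't guarantee equal membrane, but going from strong to near-background staining would take a many-fold shortfall. That seems unlikely with identically pelleted, washed preparations, and CD63 or CD9 staining of the beads would readily confirm loading. My medium-only blanks cover material contributed by the medium.

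So I could claim that this patient's carcinoma exosomes expose substantially more phosphatidylserine than the matched mesothelial exosomes, at equal protein input. I'd rest that on annexin binding and describe the acetate recovery as a consistent, correlated difference. I wouldn't claim that phosphatidylserine causes the precipitation, or that the eightfold recovery ratio measures the difference in exposure.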